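Dear Student,

Any method that copies or captures a mixture may handle some sequences badly, making common members appear rare. Plant geneticists meet this when a gene has duplicated first exons. One transcript amplifies more readily, probably because its untranslated leader differs, and the minor form wins in every replicate. Changing the primer can reverse the majority. Now consider your plan.

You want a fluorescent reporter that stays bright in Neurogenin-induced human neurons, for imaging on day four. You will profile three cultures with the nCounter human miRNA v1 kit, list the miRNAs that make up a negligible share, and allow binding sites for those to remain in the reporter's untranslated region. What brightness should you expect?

You too are judging rarity through a single means of recognition, whose omissions will recur in every culture. Your panel corresponds to the primer, and a missed miRNA to the hidden major transcript. If you leave in sites for that miRNA, your reporter may be unexpectedly dim.

The known candidate is miR-124. The v1 kit can fail to register it although qPCR indicates that it is these neurons' leading miRNA. The evidence is narrow, and nobody has established why. Run qPCR for miR-124 and other expected neuronal miRNAs, plus two anchors that both methods quantify well. Convert each missed miRNA using anchor counts × 2^(anchor Cq − target Cq), and average across anchors. Then recalculate every share, and decide from that table which sites can stay.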